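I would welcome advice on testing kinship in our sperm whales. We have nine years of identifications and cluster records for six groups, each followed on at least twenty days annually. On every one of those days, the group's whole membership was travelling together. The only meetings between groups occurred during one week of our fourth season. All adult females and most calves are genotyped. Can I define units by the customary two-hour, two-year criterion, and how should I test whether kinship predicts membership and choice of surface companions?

Yes, the customary criterion suits your records. It causes trouble when its permanent links join groups that drew together over several years, or matrilines that spend much of their time apart. Those cases call for annual association networks before membership is settled. Your groups always travelled whole, and their meetings all fell within one year, which cannot create a link. You can proceed directly.

1. With the genetic results set aside, connect whales identified within two hours of each other in at least two years. Each connected set is a unit.

2. Estimate pairwise relatedness, and summarise it separately for unit mates and for whales from different units.

3. Correlate relatedness with a matrix marking shared membership as 1 and everything else as 0. Assess significance by permuting whale identities in one matrix, say 10,000 times.

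4. Within each unit, calculate the "both identified" index. Divide the periods in which two whales shared a coordinated cluster, within about 40 metres, by the periods in which both were identified. Enter a missing value when the denominator is zero. All your units qualify because their adult females are genotyped.

5. Remove each pairing of a mother with her dependent calf, since nursing alone would make kin look sociable. Retain the calf's other pairings.

6. Test this index against relatedness by permutation within units, once with two-hour periods and once with daily periods.

7. Where a correlation appears, compare the preferred companions with genetic mother-offspring clusters to see whether the preferences follow matrilines.

Give the number of sampled whales beside every result. A unit with only a handful offers little power, so a nonsignificant test there would not show that kinship is irrelevant.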